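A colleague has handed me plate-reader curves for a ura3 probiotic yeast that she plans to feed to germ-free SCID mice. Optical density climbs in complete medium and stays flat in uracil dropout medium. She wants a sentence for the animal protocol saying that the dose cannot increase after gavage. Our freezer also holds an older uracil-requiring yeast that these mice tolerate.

I should titrate uracil for both yeasts before writing that sentence. Dropout medium cannot show whether traces in the gut would feed a strain that has never reverted.

I will wash the cells twice, run zero plus doublings from 0.25 to 512 µM, and find the lowest concentration that lifts each curve above its zero control. If hers responds at low micromolar levels, or far below the older strain, I will assume it can multiply in mice. No cutoff proves safety, so we also need burden counts from a monitored, four-week SCID pilot.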